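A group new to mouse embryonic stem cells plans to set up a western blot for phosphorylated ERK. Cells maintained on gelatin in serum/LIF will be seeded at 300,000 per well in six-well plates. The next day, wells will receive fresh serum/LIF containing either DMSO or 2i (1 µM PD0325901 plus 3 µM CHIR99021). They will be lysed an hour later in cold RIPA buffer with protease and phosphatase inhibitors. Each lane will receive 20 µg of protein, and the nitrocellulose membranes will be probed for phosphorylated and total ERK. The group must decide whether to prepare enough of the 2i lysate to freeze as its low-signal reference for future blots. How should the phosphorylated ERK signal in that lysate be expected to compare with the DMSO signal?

PD0325901 inhibits MEK, the kinase that phosphorylates ERK, so the obvious expectation is a much weaker band. That requires the control to have a signal to lose and the inhibitor to work under these conditions.

Stem cells might seem likely to have little active ERK, but serum, LIF and their own FGF4 all stimulate the pathway. These cells have not been maintained in 2i, and they receive fresh medium an hour before lysis. Even after the initial response subsides, 20 µg of protein should give a clear control signal.

Since 2i is usually used in serum-free medium, serum could conceivably blunt it by binding the drug or driving the pathway harder. However, 1 µM is far above the low nanomolar concentrations at which PD0325901 inhibits MEK, and serum growth factors still need MEK to reach ERK. CHIR99021 inhibits GSK3 and provides no bypass.

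An hour would be too short to establish ground-state pluripotency, but this readout requires only dephosphorylation of ERK, which takes minutes. Loss of negative feedback can increase phosphorylation of MEK itself, yet the drug remains present, making substantial ERK rebound unlikely at this dose and time. Some kinase inhibitors leave their own target phosphorylated, but this blot measures the target's substrate.

Finally, the difference must survive lysis and storage. Cold RIPA with phosphatase inhibitors protects the control signal, while detergent and dilution of ATP make renewed phosphorylation in the treated lysate negligible. Freezing will not restore it.

None of these possibilities overturns the usual expectation. With high confidence, the phosphorylated ERK bands at about 42 and 44 kDa should be much weaker in the 2i lysate than in the DMSO lysate, probably faint or undetectable, with similar total ERK. The group should prepare enough to freeze in aliquots as its low-signal reference.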